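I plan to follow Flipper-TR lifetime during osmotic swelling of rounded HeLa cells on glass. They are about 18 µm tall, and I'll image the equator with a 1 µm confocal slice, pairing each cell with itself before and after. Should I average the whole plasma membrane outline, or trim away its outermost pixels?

**Best answer:** Lipid composition varies between cells, but pairing takes care of those baseline differences. Outlines do raise another question, because unresolved neighbours get pooled there, rather as bound and hydrated calcium ions are pooled in a simulated membrane's depth profile.

In bottom-plane images on glass, a 1–2 µm high-lifetime rim appears without any actin activity. It probably arises because the slice holds both adhered membrane and free membrane, which reads about 0.25 ns longer.

That requires both kinds to be in view. Your slice is roughly 9 µm above the glass and contains no adhered membrane, so trimming would only cost you photons. Segment the whole plasma membrane outline, fit its lifetime, and report each cell's change on swelling.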